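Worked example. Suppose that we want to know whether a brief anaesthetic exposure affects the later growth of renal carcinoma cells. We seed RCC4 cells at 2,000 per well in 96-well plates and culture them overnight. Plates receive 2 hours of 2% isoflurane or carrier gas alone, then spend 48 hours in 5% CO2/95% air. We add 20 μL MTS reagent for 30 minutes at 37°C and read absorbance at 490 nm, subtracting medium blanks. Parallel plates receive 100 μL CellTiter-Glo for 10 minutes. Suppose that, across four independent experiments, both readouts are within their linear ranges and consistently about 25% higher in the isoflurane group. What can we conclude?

We can conclude that, under these conditions, a 2-hour isoflurane exposure leaves RCC4 cultures with about 25% more viable, metabolically active cell material two days later, which supports increased net growth.

The two assays measure different things. MTS reports the cells' capacity to reduce a tetrazolium dye, while CellTiter-Glo reports their ATP content. Both are within their linear ranges, they agree on the size of the increase, and the result holds across four independent experiments. The carrier-gas plates account for the effects of handling and gas flow.

Could isoflurane itself be altering the detection chemistry? Anaesthetics can inhibit firefly luciferase, but the drug would have to be present when the reagents are added. Isoflurane is volatile and poorly soluble in water, and it escapes from a shallow well over roughly minutes to an hour once the gas is changed. After 48 hours in an ordinary incubator, essentially none remains. Luciferase inhibition would also lower the signal, whereas we see a rise, matched by an unrelated reaction. Direct interference therefore does not explain the result.

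Taking the signal as a measure of cell number, a 1.25-fold increase corresponds to about a third of an extra population doubling over the 48 hours. Net growth includes both division and survival, so our finding is that briefly exposed cultures grew modestly but reproducibly more than their controls.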